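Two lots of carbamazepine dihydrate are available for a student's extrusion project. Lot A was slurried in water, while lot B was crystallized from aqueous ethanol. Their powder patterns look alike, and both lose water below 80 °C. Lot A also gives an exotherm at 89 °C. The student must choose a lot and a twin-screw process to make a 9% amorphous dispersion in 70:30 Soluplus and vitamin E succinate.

Question 1. Which lot is more promising, and would a single blended feed make good use of it?

Answer. Lot A is the better choice, because its exotherm suggests that dehydration produces a disordered solid that later recrystallizes. Room-temperature diffraction cannot reveal this. A single feed may squander the advantage, since the drug can regain its order while the polymer is still too stiff to dissolve it.

Question 2. How should the extruder be arranged?

Answer. The excipients go in first and melt across two kneading blocks at 140 °C. The barrel then drops to about 60 °C through to the die. A second feeder delivers fully hydrated lot A into the cooled melt, right before a 90° kneading block. The drug thus becomes disordered while being worked into fluid polymer.

Question 3. How can the student tell whether the hydrate helped?

Answer. She should repeat the run with anhydrous drug at the same dry loading and compare the products by polarized light microscopy. Fewer crystals with lot A would support a benefit, but would not establish dissolution or shelf life.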